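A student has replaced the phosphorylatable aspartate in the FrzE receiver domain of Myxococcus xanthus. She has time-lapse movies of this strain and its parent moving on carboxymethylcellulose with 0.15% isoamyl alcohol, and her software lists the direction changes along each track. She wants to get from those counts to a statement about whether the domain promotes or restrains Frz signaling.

A reversal count measures completed polarity switches, and their frequency need not keep rising with kinase activity. Switching can fail with too little signal and, apparently, with too much. The method follows from this.

Write the signal as S and the reversal frequency as f(S). Stimulus raises S, an amplifier raises it, and a brake lowers it. If f simply saturated, a strain without its brake would reach the wild-type plateau early and stay there. But if f falls at very high S, that strain will exceed wild type at low doses and drop below it at high doses. One low count then fits two opposite values of S, so the student's single dose cannot settle her question.

1. Vary S through the stimulus. Titrate parent, mutant and a kinase null from zero through the parental plateau, near 0.15%, with close spacing around half that dose. Expect a receiver mutant to start high and then nearly stop. Do not impose a saturating fit. Find the crossover under your own conditions and compare strains on both sides.

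2. Lower S where switching has collapsed, by deleting the amplifier FrzZ. This is the decisive step because the explanations predict different outcomes. Cells short of signal should gain nothing, whereas cells with excess should resume reversing, at roughly the moderate rate of a frzZ single mutant.

3. Raise S without alcohol, since toxicity could also lower f. Hyperactive FrzCD should give frequent reversals alone and far fewer when combined with the receiver mutation.

4. Remove false events, since stick-slip movements inflate low rates. Image fluorescent FrzS about every 15 seconds for at least 10 minutes per cell. Calculate f as direction changes accompanied by a pole switch, divided by tracked time.

Rescue supports excess signaling by genetic inference. S itself has not been measured, and the molecular cause of the collapse is unresolved.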